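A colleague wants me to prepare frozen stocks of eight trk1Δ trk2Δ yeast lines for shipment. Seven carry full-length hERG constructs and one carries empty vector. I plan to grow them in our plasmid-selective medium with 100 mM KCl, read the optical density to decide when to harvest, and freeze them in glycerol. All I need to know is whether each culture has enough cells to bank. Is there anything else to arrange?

The routine approach is to grow these knockouts with plenty of potassium, and its flaw as a test of function is that cells grow whether or not their channel works. Does that matter to me?

It would if I were scoring rescue. Then I'd need a level at which hERG grows and empty vector doesn't. That happens at 5 and 10 mM KCl, whereas below 2 mM both stall and the channel looks inactive. Since those numbers come from just one strain and shift from lab to lab, I would have to check them in our cells and medium, with a nonconducting, surface-expressed mutant as a further control.

But I'm only banking cells. I want every line to grow, including the vector control and any with a dead channel. At 100 mM, hERG and empty-vector cells grow at about the same rate, and the selectable marker maintains the plasmid. My density readings will only time the harvest. I'll use the 100 mM medium as planned and freeze the stocks without any titration.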